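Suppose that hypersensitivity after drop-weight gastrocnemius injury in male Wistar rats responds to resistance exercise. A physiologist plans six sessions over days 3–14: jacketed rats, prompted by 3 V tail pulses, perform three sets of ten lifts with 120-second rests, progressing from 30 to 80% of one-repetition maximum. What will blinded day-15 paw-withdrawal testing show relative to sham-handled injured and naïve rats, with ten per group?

If this experiment misled you despite tidy controls, the likeliest place would be the training session, because neither comparison group tells you what the exercised rats actually experienced.

A false negative could arise if the lifts were too brief or light to count as training, particularly if injured rats spared the bruised leg or gave a low one-repetition maximum. For that to erase the effect, they would have to do very little muscular work throughout. However, the schedule amounts to 180 lifts, rising to 80% of maximum, and ten repetitions at that load is demanding resistance work. Short efforts with long rests are normal for such training, and the light start suits a healing muscle. Six sessions may produce little hypertrophy, but reduced hypersensitivity doesn't require muscle growth. Recording completed lifts and rechecking the maximum as the rats recover would confirm the dose.

A false positive could arise from the tail pulses and jacket, since stress can suppress withdrawal and handling alone wouldn't reproduce it. That analgesia would have to persist until the day after the last session. After mild, brief stimulation it generally fades within minutes to hours, and repeated stress tends, if anything, to increase sensitivity. It is therefore unlikely to explain a substantial day-15 improvement, although giving the sham rats the same jacket and pulses would make the attribution cleaner. Fatigue severe enough to hinder a simple paw lift should also have passed by then.

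Given your premise, I expect the exercised rats to have clearly higher withdrawal thresholds in the injured limb than the sham-handled injured rats, which should remain hypersensitive relative to naïve animals. The exercised group should move towards naïve values and may approach them, although the premise doesn't guarantee complete recovery. The protocol is a reasonable test of that effect as planned.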